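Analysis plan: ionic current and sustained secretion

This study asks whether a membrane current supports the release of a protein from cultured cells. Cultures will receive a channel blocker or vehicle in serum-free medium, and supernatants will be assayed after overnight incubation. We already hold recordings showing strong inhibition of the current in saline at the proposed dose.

Dose selection will rest on block measured in assay medium. Saline recordings are insufficient because medium can reduce a drug's effect within minutes, even when serum is absent. Evidence on how widely this occurs is limited, so we will assume no correction factor.

Concentrations from the proposed dose to several tens of times higher will be tested by voltage clamp in three preparations: fresh saline, medium incubated for 15 minutes, and medium incubated overnight with cells. Each will have a drug-free control. Block will be expressed as 100 × (1 − current with drug / current without drug).

The secretion series will extend to a dose that blocks strongly after overnight incubation, exceeding the proposed dose only if necessary. Secretion per cell will be plotted against measured block. Attributing a decrease to the channel will require agreement with a second blocker, an unaffected second product, and no response in a target-negative line expressing related channels.

Unchanged secretion without verified strong block will be classified as inconclusive, regardless of its precision.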